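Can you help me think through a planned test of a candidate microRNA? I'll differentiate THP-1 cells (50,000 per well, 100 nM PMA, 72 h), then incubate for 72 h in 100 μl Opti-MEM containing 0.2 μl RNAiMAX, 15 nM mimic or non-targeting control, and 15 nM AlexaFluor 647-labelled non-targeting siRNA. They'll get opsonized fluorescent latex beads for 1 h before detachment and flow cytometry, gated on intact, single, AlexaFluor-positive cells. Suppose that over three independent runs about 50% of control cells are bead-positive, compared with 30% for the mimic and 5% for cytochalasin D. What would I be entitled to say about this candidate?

You could say that the mimic reduces phagocytosis of opsonized beads in THP-1 macrophages, with about 40% fewer bead-positive cells, provided the three runs agree.

Beads stuck to the outside also fluoresce, but cytochalasin D blocks engulfment while largely sparing binding, so that background is only about 5%, far too little to explain a twenty-point drop. Both arms receive the same lipid, total RNA and labelled tracer, and both are gated on intact, tracer-positive cells, so general transfection stress or unequal delivery is also an unlikely explanation. Because a mimic raises the microRNA's activity, describe your candidate as an inhibitor of phagocytosis when overexpressed.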